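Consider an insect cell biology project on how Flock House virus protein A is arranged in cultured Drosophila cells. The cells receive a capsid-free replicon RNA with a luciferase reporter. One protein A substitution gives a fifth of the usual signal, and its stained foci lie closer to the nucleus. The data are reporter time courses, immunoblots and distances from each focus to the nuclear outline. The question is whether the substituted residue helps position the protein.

A hasty conclusion would credit the whole shift to the residue, although replication also supplies the protein and remodels the membranes it occupies.

As a simple model, write the per-cell distance as D = f(R) + S, where f(R) is the distance expected at replication level R and S is the mutation's specific effect. Then:

D(mutant) − D(wild type) = S + f(low) − f(normal).

This leaves S entangled with replication. Nonreplicating plasmid expression seems to solve that, but it changes the setting, and S may change with it. Either plasmid outcome therefore needs checking during replication.

Now take an equally impaired mutant from a functionally separate region, whose own S should be zero:

D(mutant) − D(control) = S.

The cancellation requires a real match. At imaging time, calculate R as luciferase over its early input reading, divided by the same wild-type ratio, and confirm similarly reduced protein. Image all replicons together, preferably with two such controls, across independent experiments.

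Normal-looking controls beside a shifted mutant show that low replication is insufficient to explain it. Shifted controls leave specificity unproven. The evidence comes from hepatitis C NS5A and is mixed across laboratories, so check that your two controls agree in fly cells.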